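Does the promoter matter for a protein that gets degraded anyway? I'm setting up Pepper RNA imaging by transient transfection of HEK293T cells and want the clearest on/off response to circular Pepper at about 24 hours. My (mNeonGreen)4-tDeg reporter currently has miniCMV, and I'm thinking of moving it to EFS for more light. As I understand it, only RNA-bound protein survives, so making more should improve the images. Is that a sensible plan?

It matters a great deal, and EFS will make your contrast worse. In transiently transfected HEK293T cells, the EFS-driven reporter is bright with no Pepper present, and Pepper only about doubles its fluorescence. EFS makes considerably more reporter mRNA than miniCMV or UbC. One possible reason for the glow is that protein synthesis outpaces disposal.

The promoter you want is UbC. It stays nearly dark without Pepper and activates roughly tenfold. Your miniCMV version is also nearly dark, but gives less contrast than UbC.

If your plasmid is Addgene #129402, exchange miniCMV for UbC with MluI/HindIII. Seed cells a day ahead, then transfect triplicates with and without circular Pepper, using 500 ng per plasmid and 1.5 µL Lipofectamine 3000 in Opti-MEM. Replace the medium at 5 h and wait another 24 h. To put a number on the response, read the FITC channel on a cytometer and divide the mean with Pepper by the mean without.

Spend your cloning effort on the UbC version, and image a no-Pepper coverslip beside each set of samples.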